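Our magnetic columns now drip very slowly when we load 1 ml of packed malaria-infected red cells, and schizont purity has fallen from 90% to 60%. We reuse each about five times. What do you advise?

The columns are most likely clogging with haemozoin and debris from reuse, probably made worse by overloading. Slow flow leaves uninfected cells trapped, which lowers purity. Split your next culture equally between a new column and a used one. If only the new one performs well, reuse is the cause, and if both struggle, look at the load.

- Retire columns as soon as they slow, and limit them to two or three runs. After each, flush off the magnet with plenty of buffer, then water, then ethanol, and dry promptly to prevent rust.
- Check capacity. One ml of packed cells at 5% schizonts holds about 500 million parasites, whereas an LS or LD column is rated for about 100 million bound cells and a CS for about 200 million. Split the load or use a D column.
- Load at 10 to 20% haematocrit through a 40 µm strainer, using warm, degassed medium, since clumps and bubbles both block flow. Wash until the effluent is clear.

Look at a smear of the eluate too. Lots of free pigment means schizonts are bursting, so harvest earlier or hold them in 1 to 2 µM compound 2. Trophozoites mean you need tighter synchrony.

A second pass over a fresh column will usually rescue a poor prep. For routinely large volumes, a 63 to 70% Percoll cushion is cheaper.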